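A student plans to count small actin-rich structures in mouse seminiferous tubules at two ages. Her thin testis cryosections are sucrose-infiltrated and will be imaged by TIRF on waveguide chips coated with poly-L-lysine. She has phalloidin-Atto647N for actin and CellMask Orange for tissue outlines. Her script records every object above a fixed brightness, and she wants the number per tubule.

A threshold accepts anything bright, so the count equals real structures plus bright deposits. Phalloidin and CellMask together create such deposits on the waveguide, where illumination peaks. Raising the threshold therefore risks losing real structures first, and switching to Atto565 preserves the troublesome pairing.

It follows that she should count on sections given no membrane dye, reserving neighboring sections on other chips for CellMask. That dye binds the chip too, so those need an initial waveguide bleach. The premise rests on limited observations, which she can check by comparing single and combined staining identically.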